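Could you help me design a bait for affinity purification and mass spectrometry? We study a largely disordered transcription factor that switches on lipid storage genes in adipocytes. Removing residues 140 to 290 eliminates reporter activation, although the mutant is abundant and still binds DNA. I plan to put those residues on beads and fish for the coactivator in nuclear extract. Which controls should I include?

A silent reporter like yours can arise because the deletion removed the activating element, or because it disabled one that remains next door. Abundance and DNA binding can look normal either way, so your bait might omit the very site you want.

Settle that before booking the instrument. Cover residues 140 to 290 and both flanks with gapless deletions of 10 to 25 residues. Also trim one isoform from each end, testing tagged fragments on the same DNA-binding domain. Score each as (mutant − empty vector)/(wild type − empty vector) within one experiment. If only a flanking deletion silences the reporter, and that flank activates without 140 to 290, change your bait.

Replace any essential stretch with scrambled or unrelated residues of equal length, checking each activity you care about separately. If activation survives, that stretch is probably a spacer and would make poor bait alone.

Then use the smallest active fragment containing the required segment. Your controls are tag-only beads and the same fragment carrying a small inactivating change.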